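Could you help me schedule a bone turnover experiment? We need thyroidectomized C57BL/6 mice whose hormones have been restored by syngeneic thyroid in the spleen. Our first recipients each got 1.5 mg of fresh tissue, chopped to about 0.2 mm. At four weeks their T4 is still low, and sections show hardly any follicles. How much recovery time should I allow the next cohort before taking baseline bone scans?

Simply extending the wait would probably give you baseline scans of hypothyroid mice. Thyroid chopped to 0.2 mm tends to disappear from the spleen, perhaps because so little escapes cutting injury. Larger pieces can persist, and their blood supply returns in roughly two days, so central hypoxia is the lesser worry. Fix the preparation before setting dates.

A week ahead, move the spleen beneath the skin with its vessels intact for easier access. On grafting day, trim the tissue to 0.7 mm and suspend your usual 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. Use a 20G needle, whose slightly narrower bore will pass these soft pieces. If bleeding occurs, drop to 0.5 mm and 23G.

Book scans provisionally for week four, conditional on normal T3 and T4. Experience differs among labs, so first run a few mice through the revised procedure. Look for colloid-filled follicles and confirm that hormones fall after splenectomy, which shows that the graft was their source.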